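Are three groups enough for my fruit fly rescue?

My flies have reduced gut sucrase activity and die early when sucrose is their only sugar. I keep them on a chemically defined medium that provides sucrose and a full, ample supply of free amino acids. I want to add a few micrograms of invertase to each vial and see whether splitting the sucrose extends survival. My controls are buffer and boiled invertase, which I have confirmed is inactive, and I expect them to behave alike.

Yes, those groups are enough. Boiled enzyme can partly rescue animals that cannot extract protein from their food, because even a trace of accessible protein is then valuable. That situation calls for an equal-mass unrelated protein control and larger groups. Your medium already provides ample free amino acids, so a few micrograms of protein should make no nutritional difference.

Size the experiment for active invertase versus control, use several vials per treatment, and fit a Cox model that accounts for vials. You can attribute longer survival with active invertase to sucrose hydrolysis.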